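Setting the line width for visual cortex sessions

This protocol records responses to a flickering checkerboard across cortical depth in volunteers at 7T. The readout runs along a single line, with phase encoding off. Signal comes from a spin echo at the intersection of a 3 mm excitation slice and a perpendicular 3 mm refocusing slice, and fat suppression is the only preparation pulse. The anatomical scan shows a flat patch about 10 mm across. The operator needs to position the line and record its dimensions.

The usual approach is to take the width from the console, which misleads when thick saturation slabs define the line. Their soft edges can leave a line several times wider than the gap, which must then be calibrated, sometimes into overlap. Here, two thin selected slices define the line and there are no such slabs. Use the console values as usual.

1. Leave both slice thicknesses at 3 mm. Transition width scales with the thickness selected, so these edges are narrow compared with the flat patch.
2. Centre the intersection on the patch, with the readout perpendicular to the cortical surface. This makes position along the line correspond to cortical depth.
3. Keep the standard crusher gradients on. They remove unwanted signal created by the refocusing pulse outside the intersection.
4. Take the routine phase-encoded image of the line. This confirms its placement and reveals any residual fat.
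5. Switch phase encoding off, run the task and record a nominal cross-section of 3 × 3 mm. There is no slab gap to calibrate, so no further set-up scans are needed.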